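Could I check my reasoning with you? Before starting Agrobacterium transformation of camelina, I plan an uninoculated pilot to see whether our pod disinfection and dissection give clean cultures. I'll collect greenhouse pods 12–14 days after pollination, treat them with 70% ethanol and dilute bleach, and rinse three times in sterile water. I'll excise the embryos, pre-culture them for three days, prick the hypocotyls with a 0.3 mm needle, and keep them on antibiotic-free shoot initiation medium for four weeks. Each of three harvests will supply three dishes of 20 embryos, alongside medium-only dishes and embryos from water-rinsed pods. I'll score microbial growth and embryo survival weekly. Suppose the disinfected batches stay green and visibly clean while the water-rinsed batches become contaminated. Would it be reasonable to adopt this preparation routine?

Microbes reaching these cultures would come mainly from the pod surface, from within the seed, or from handling. Embryos inside intact pods are usually clean, so the main route is transfer from the pod wall during dissection. Contamination in the water-rinsed batches would show that the pods carried organisms able to reach the dishes and grow there. Medium-only dishes would separately reveal problems with the medium or plates.

Clean cultures could be misleading if disinfectant travelled with the embryos and merely suppressed growth. Here the bleach contacts the pod, which is rinsed three times and then discarded along with the seed coat. Very little should reach the medium, and a persistently inhibitory dose would probably injure such young embryos. There are also no antibiotics to conceal surviving bacteria.

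Organisms inside the tissue could escape disinfection, or the needle could introduce new ones. The pilot includes both the pre-culture and the wounding, however, and then allows four weeks for released microbes to appear. Some endophytes could remain invisible, so the result would not prove sterility, but the practical aim is healthy cultures without overgrowth. Three harvests, totalling about 180 disinfected embryos, give a reasonable test of that aim across changing greenhouse conditions.

The embryos themselves could be damaged by ethanol penetration, drying or pricking. Weekly survival scoring would catch this, since dead immature embryos are unlikely to stay green for a month. Green tissue does not establish transformation competence, and Agrobacterium will later bring its own risks of overgrowth and browning. Those questions belong to the inoculated experiments and do not weaken a conclusion about preparing clean, living explants.

Given the stated outcome, it would be reasonable to adopt the routine as planned. The risk that the pilot conceals an important disinfection or dissection failure appears low, and confidence is fairly high that the same preparation will give visibly clean, viable cultures from comparable greenhouse pods.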